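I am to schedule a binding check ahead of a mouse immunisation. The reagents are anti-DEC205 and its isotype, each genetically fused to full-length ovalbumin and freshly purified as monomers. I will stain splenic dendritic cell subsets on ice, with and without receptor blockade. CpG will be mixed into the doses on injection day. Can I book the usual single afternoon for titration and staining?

Aggregates are the obvious worry, but both preparations will be freshly isolated monomers.

What makes me pause is that the antibody has a passenger, and added material can create contacts that get attributed to its carrier. I remember a mutant kinase that collects at ciliary tips with a green tag but not a red one, possibly through the green tag's self-association.

For that sort of error here, something attached must bind cells. The chemically coupled minimal ovalbumin epitope does, even on ice, staining receptor-negative cells despite blockade. Coupled CpG does too. Either would mean time for cargo competition, and the peptide might mean rebuilding.

But mine is the full-length genetic fusion, the format that binds selectively in this very system, and CpG never enters the staining tubes. I'll book one afternoon, titrate, and run the planned isotype and receptor-block comparisons at a subsaturating dose.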